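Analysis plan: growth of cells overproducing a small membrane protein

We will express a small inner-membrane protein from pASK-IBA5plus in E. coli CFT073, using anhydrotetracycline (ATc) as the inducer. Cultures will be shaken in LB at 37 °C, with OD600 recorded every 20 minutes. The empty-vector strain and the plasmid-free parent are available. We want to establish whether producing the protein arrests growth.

Induce at OD600 0.5 with 0.2 µg/mL ATc, and make the primary comparison against empty pASK-IBA5plus induced at that same density.

Rationale. Dosing at inoculation would capture a complete curve, but in this host and medium it slows cells that carry the vector alone. An induced-versus-uninduced comparison would then charge that slowdown to the membrane protein. Testing ATc on the parent would not expose the error, since plasmid-free cells show no significant response. Using the slowed empty vector as a baseline might instead obscure true inhibition, though this has not been demonstrated. Dosing at OD600 0.5 leaves the empty vector without detectable inhibition and still allows an arrest to be seen.

Procedure and analysis:

1. Grow three independent cultures of each of the three strains with no ATc.
2. Split each culture when it reaches OD600 0.5, going by its own density rather than a shared clock time. Induce one half, giving nine induced and nine uninduced flasks in total.
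3. Follow all 18 flasks until the controls level off, and align the curves at the time of splitting.
4. Verify that induced and uninduced empty-vector curves overlap before interpreting the construct.
5. Compare the rise in OD600 after induction between construct and empty vector, treating each independent culture as one replicate. Plot the uninduced and plasmid-free curves alongside.

Amendments. An earlier induction time will be allowed only if empty-vector cultures, in our LB and antibiotic, first give overlapping curves with and without ATc added at that time.

Reporting. Matching construct and control curves will be described as showing no detectable inhibition, because the few remaining doublings may not reveal a modest or slow effect. If the induced construct consistently stalls while the induced empty vector keeps growing, we will conclude that producing the protein arrests growth.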